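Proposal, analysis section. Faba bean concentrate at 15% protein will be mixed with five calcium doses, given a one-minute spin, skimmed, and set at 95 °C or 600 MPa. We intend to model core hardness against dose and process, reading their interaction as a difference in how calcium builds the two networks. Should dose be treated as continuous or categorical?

Review. Either coding assumes that nothing else feeding into the response varies across the design. When something does, a model faithfully reports it under the wrong name. In evolution experiments, fleeting mutations dilute the fraction of mutated genes that populations share, so a treatment with more of them looks less repeatable even when its lasting changes are equally so.

Your extra contributor is void space. Calcium can make these suspensions weakly solid, and a short spin does not reliably clear their air. Bubbles coalesce on heating but shrink under pressure. This probably lowers hardness most in the heated, calcium-rich gels, creating an interaction that you would attribute to protein bonding.

Start with dose as a category, and fit the same model to a second response, the storage modulus at 1 rad/s in the linear range, which is generally less affected by voids. Photograph sections from all ten combinations. Claim reinforcement where modulus and hardness rise together. Where hardness alone declines and holes enlarge, report suspected defects.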